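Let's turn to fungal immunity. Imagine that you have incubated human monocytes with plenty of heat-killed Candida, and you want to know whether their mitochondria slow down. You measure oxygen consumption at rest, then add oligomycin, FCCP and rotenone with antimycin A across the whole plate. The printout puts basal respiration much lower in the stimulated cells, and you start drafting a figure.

Before you finish that figure, ask when the background was measured. The software took a number from the end of the run and subtracted it from the beginning. In macrophages loaded with mycobacteria, FCCP followed by the inhibitors can raise that last number, probably by provoking an oxidative burst. A modest rise exaggerates suppression. A rise past baseline gives you negative basal respiration and negative proton leak.

Does Candida do the same? That isn't established, so you test it. On one plate, set up about twelve stimulated wells and twelve controls. In half of each, swap FCCP for its solvent and change nothing else. The halves should track together until that swap.

Now look at where they finish. If they finish together, keep your usual analysis. If FCCP leaves them higher, take the lowest normalized post-inhibitor rate from each solvent well, and average within each condition. Subtract that from the last resting rate to get basal respiration, and from the lowest oligomycin rate to get leak. Then see how much suppression remains.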